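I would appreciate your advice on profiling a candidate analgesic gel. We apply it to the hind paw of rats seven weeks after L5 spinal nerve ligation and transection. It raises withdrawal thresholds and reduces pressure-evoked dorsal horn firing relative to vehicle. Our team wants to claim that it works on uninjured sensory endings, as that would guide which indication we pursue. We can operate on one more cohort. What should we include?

The usual argument is that L5 was cut, so anything a gel acts on in the paw must be uninjured, but that fails at seven weeks. L5 can regrow around the suture, carrying impulses from the sciatic by two weeks and reaching the paw by three to four. Your gel could be acting on regenerated endings as well. Build the cohort around testing it with that route severed.

1. Measure from the lesion to the application site and divide by 4 mm/day for the earliest arrival. For 92 mm, that is 23 days, and tracer may show contact a little earlier. Add a first-week session, when paw input should be spared only.

2. Give a separate group DiI in the paw just after transection, and look for labeled L5 ganglion cells at week seven. Regrowth may depend on technique, so you need evidence from your own surgeries.

3. Keep behavioral testing at one spot in L4 territory. Dermatomes overlap, so from about three weeks acknowledge that either population might carry the signal.

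4. On recording day, view the ventral face of the ligature through a dissecting microscope. New nerve starts out translucent and later whitens. Do not take a tight knot as reassurance.

5. Record untreated responses, then free the stump and cut it and all regrowth at the original site. Take a fresh baseline before applying gel or vehicle. This is essential, because the cut also stops most spontaneous L5 firing, and any resulting fall in spinal excitability could resemble a drug effect.

6. End with the destructive check. Sample most of the L5 dorsal root as centrally cut filaments, 30–50 µm thick, while stimulating the sciatic and probing the paw. Any evoked response, whatever its conduction velocity, means that disconnection was incomplete.

If the gel still outperforms vehicle after verified disconnection, you can say that it reduces responses carried by spared afferents. It may also act on regenerated ones.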